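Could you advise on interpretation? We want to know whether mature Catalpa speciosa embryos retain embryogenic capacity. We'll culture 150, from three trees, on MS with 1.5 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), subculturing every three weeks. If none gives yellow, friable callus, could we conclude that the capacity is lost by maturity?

You would be inferring inability from one standard treatment and one expected appearance. Neither holds for every plant, so capable tissue can be scored as incapable.

I suspect that could happen to you. In the related C. bungei, mature embryos yield only brown, dying callus on such medium, for reasons unknown, yet they can become embryogenic by way of green callus. This is known for just one genotype, but you might blame maturity for a failure of the medium.

Add a treatment of MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), in darkness, which turns out green callus from over half of C. bungei explants. Transfer any green, compact tissue to DKW with 2.0 mg/L BA, 1.0 zeatin and 0.1 NAA in the light. Then return yellow-green pieces to MS with 1.5 mg/L BA, 0.2 zeatin and 0.1 NAA. Embryos forming there would show that the capacity survives maturity.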